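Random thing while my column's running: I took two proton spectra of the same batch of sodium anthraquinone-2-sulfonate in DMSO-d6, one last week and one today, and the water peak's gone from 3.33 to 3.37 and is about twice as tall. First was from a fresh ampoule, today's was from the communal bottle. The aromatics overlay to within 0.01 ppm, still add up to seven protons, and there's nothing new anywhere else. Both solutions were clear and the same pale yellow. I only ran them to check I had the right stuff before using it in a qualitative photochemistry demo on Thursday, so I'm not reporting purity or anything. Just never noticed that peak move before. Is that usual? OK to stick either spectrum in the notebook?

Yes, that's usual, and either spectrum is fine for the notebook. DMSO absorbs moisture whenever the communal bottle is opened, which explains the taller peak. Water's shift depends on hydrogen bonding, so it creeps downfield as the solvent gets wetter and also moves a little with temperature. A change of 0.04 ppm is unremarkable, and your matching aromatics show the compound is unchanged.

I'd use the fresh ampoule spectrum because it's tidier, and label the 3.33 peak as water. You're all set for Thursday.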